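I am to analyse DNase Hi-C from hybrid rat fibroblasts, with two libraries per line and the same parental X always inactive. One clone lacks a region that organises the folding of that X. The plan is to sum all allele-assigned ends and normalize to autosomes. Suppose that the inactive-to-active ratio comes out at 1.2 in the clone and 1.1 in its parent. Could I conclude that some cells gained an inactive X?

I notice that I would be inferring how much material there is from an assay built to sense its arrangement. When arrangement contributes to a score, rearranged samples can differ on it with nothing added or removed. I am reminded of heat-set bean protein gels, which can test soft, probably because of trapped bubbles, and get blamed for a weak network.

My equivalent of the bubbles would be folding. In mouse fibroblasts, contacts within chromosomes overcount the inactive X, probably for that reason, and by about this much. I can only suspect it in rat, but I could easily label a normal clone mosaic. Agreement between libraries would not help, since both would share the bias.

So I could not conclude a gain, even after dividing by the parent, because editing can increase the inflation. I will recount using only pairs between chromosomes, without X-to-X pairs, and let each end's own variants decide its allele. I will normalize to the pooled autosomal allelic ratio after removing outliers. An artifact should fall back within the autosomal spread around 1. Either way, I will ask for genomic DNA ratios to settle it.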